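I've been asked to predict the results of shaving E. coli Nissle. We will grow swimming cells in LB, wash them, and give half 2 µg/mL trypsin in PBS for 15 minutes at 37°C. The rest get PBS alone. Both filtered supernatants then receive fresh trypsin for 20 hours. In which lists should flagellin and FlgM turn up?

The obvious worry is that control proteins will stay too large to identify, but both samples get a full digest.

What I can't assume is that a background supplied by live cells stays constant when I treat them. Treatment may alter how much comes out or how much I recover, and either would look like a specific signal.

My background is exported protein. Washing removes what has accumulated, and a brief hold may yield almost none without protease. Salmonella FlgM behaves this way, for unresolved reasons, and E. coli exports it through similar machinery. By inference, I expect flagellin and FlgM after shaving, with little or no FlgM in the control. That would make a soluble regulator look surface-bound.

Being trypsin-only won't establish its location. I'll mark FlgM and other known secreted proteins before comparing lists, and check whether they track ribosomal proteins and elongation factor Tu, my lysis markers. Any found only after shaving will be reported as showing protease-dependent recovery.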